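A hasty reader might call lomitapide a poor inhibitor, since it can stop working after an hour with crude cell membranes containing its target. Yet it inhibits when added with the substrates. Other enzymes in the membranes possibly consume it during the wait.

Medicago roots likewise seem less sensitive to a chitin fragment than they are, because their enzymes shorten it within minutes. In both assays, time spent with biological material weakens the substance under test.

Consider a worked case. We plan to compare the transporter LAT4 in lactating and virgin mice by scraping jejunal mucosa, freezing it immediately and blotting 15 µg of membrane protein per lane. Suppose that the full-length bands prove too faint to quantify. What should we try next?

Here too the target shares a crude mixture with enzymes, which can consume it before measurement. Scraping probably ruptures cells amid mucus and digestive proteases, so faint bands could make plentiful LAT4 seem scarce.

Scraped mucosa can be too degraded for LAT4 blots, and unlike the drug assay, it isn't rescued by haste. Try the slower isolation of intact villi, which gives usable protein with detectable phosphorylation changes. At 0–4°C, wipe the opened intestine clean and wash pieces three times in calcium- and magnesium-free PBS. Rotate for 30 minutes in PBS with 2 mM EDTA, shake the villi into fresh PBS, and pellet them before lysing. Include protease and phosphatase inhibitors at collection and lysis.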